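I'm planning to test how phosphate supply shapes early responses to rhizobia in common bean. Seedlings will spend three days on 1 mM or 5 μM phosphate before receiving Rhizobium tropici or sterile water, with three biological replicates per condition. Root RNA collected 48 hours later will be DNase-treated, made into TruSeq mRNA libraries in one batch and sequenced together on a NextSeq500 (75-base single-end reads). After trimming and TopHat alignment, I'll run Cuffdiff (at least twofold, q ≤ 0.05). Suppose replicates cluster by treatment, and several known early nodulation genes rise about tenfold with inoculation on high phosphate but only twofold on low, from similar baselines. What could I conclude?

Let's start with what this pipeline assumes. TruSeq mRNA, TopHat and Cuffdiff grew up largely on animal samples, and they rely on polyadenylated transcripts, a good reference genome, distinguishable genes and a broadly stable transcriptome. Bean is a sequenced diploid, most root transcripts should be steady at 48 hours, and poly(A) selection removes nearly all rhizobial RNA. We just need intron limits suited to plants.

Could processing manufacture the difference? We compare each gene with itself in one batch, so length, GC and mapping biases largely cancel. An artefact would have to distort several genes fivefold in one treatment, which is implausible with reasonable counts. Similar baselines also exclude a denominator effect.

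We should ask whether the plants are really starved, since bean cotyledons carry ample phosphorus. That limits the wording to phosphate supply, unless root phosphate or starvation markers show deficiency, but it doesn't erase the observed difference.

So we can conclude that low phosphate supply weakens induction of these early nodulation genes roughly fivefold at 48 hours, and we should expect qPCR on fresh roots to agree. We should test the phosphate-by-inoculation interaction directly, because twofold responses sit on our cutoff. Whether this reflects weaker signalling, fewer responding cells or a delay remains open, as does the effect on nodule number.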